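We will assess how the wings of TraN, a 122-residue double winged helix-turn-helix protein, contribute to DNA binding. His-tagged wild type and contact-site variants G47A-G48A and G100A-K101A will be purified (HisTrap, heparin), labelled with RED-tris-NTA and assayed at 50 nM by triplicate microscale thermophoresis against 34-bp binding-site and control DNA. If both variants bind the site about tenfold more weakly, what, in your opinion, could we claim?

Wings are short hairpin loops that often reach into the minor groove, where glycines allow a close fit and lysine can contact the backbone. A tenfold loss of affinity corresponds to roughly 1.4 kcal/mol, a reasonable cost for disturbing such contacts.

The main alternative is that the substitutions unfold the protein. However, these are small changes in exposed loops, and heparin purification should favour molecules with an intact DNA-binding surface. Because DNA is titrated against labelled protein, a permanently inactive fraction would mainly reduce the signal amplitude. Reversible unfolding would have to affect about 90% of each variant to explain the shift, which is unlikely. Local reshaping of the loop is plausible, but that is still an effect on the wing.

Provided the control DNA binds much more weakly, confirming that you are measuring site recognition, you could claim that both wings contribute to high-affinity binding of the site. Altering either residue pair costs about tenfold in affinity without abolishing binding.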